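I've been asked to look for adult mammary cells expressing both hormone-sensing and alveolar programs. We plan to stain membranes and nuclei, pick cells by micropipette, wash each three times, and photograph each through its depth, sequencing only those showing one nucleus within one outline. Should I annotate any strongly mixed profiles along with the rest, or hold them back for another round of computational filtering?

Free-floating RNA is the obvious worry, but three washes should leave too little to supply a whole second program.

What makes me pause is reading two identities from one object. When a measurement can't resolve joined units, it credits their combined contents to an individual. In droplet runs on epithelia, neighbors that stay attached probably create mixed clusters this way, with estimated doublet rates up to roughly 30% despite sorting. There I would compare the cluster with a synthetic mixture of its parents before naming it.

But that requires a pair to enter the reaction unseen. Each of our libraries will come from an object already shown to be one cell, and imaging-verified isolation is exactly how a droplet result would be confirmed. I'll apply ordinary quality control and annotate the mixed profiles with the rest.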